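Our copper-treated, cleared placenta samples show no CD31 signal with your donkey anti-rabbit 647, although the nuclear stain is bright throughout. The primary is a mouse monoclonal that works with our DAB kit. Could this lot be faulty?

The lot is very unlikely to be at fault. Your CD31 primary was raised in mouse, and an anti-rabbit secondary won't recognise it, so you need an anti-mouse 647. Many DAB kits detect both mouse and rabbit antibodies, which would explain why the same primary works there. The nuclear dye binds independently of either antibody, so it is bright regardless.

Choose a highly cross-adsorbed donkey anti-mouse IgG (H+L), ideally with minimal reactivity to human IgG, which is abundant in placenta. Before committing more cleared tissue, try it on ordinary sections at about 2 to 4 µg/ml, using the same antigen retrieval as for DAB and including a control without primary. For thick pieces, 1:250 to 1:500 of a 2 mg/ml stock for three to seven days is a reasonable start. The primary may also need to be more concentrated than for DAB, which amplifies the signal.

Your existing samples may well be usable, because the primary could still be bound. Take one back to buffer by reversing the clearing steps, wash thoroughly, block again and add the anti-mouse secondary. If the signal is weak, repeat the primary as well.

Copper sulfate can also dim bound dyes, so for new pieces apply it before the antibodies and wash it out well. Its effect varies between labs, so compare cleared pieces with and without it, and reduce the concentration if it costs you signal. If sections stain but whole pieces remain blank even at the surface, check whether the pieces are missing your retrieval step or whether a pretreatment such as methanol harms the epitope. A bright rim with a dark centre would instead call for thinner pieces or longer incubations.

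Should you want to check the anti-rabbit vial itself, run it on a section with a rabbit primary you know works. If that also fails, send us the lot number and images so we can investigate.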